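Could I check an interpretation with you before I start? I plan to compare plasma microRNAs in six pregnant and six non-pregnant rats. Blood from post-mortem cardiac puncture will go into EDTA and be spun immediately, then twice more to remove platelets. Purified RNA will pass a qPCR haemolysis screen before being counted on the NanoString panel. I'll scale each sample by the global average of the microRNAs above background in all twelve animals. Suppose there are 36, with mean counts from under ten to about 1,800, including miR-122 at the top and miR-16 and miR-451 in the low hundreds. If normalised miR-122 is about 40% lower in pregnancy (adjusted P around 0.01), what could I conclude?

A normalised count can fall because its denominator rises, so red-cell microRNAs deserve a check. Producing a 40% fall would require the global average to be about 1.7 times higher in pregnancy. Doubling both miR-451 and miR-16 in every pregnant rat would raise a 36-member geometric mean by only about 4%, or an arithmetic mean by very roughly 10%. Other red-cell microRNAs would add a little, but prompt spinning, the haemolysis screen and these modest counts make a sufficient shift unlikely.

Post-mortem sampling could also release miR-122 from the liver through hypoxia or a misplaced needle. That would have to affect non-pregnant rats preferentially, which is unlikely with the same technique and a short, matched delay. Background is negligible against 1,800 counts.

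The result would support the conclusion that miR-122 is about 40% lower in pregnancy relative to the other detectable plasma microRNAs, with haemolysis an implausible explanation. Since miR-122 comes mainly from hepatocytes, altered liver release or altered clearance is a reasonable hypothesis, although these data cannot distinguish them. A claim about copies per millilitre would need calibrated measurement from a fixed plasma volume.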